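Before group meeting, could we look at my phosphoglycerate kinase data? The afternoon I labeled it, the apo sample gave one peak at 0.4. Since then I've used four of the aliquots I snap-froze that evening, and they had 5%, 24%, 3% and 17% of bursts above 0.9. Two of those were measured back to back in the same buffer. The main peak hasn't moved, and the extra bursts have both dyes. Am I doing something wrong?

Probably nothing in your measurement is wrong. My best bet is that freezing or thawing is creating the high-FRET species, so I'd label a fresh batch and measure it unfrozen. The species was absent before freezing, varies between tubes even in the same buffer and session, and leaves the main peak alone. That fits variable damage much better than an instrument problem or normal domain closure.

The mechanism is uncertain, but small aggregates could bring dyes from several molecules close together. You can test this before group meeting with the existing data. Compare the bursts above 0.9 with the main peak for duration, brightness and directly excited acceptor counts. Longer bursts with more acceptor signal point to aggregates, although quenching can hide the extra brightness. If they look like ordinary single molecules, a misfolded monomer or direct contact between the dyes becomes more likely. Also plot the fraction against time within each run, since a steady rise suggests damage after dilution or at the surface.

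At the bench, thaw one aliquot and split it. Spin half at about 20,000 g for 15 minutes at 4 °C, then measure the top of the supernatant alongside the unspun half. Losing the high-FRET bursts would confirm aggregates. Small oligomers won't pellet, so if the bursts persist, try gel filtration and measure the monomer fraction straight away. If they survive that too, suspect altered monomer.

For the remaining tubes, thaw quickly in your hand, move them to ice, spin, and dilute just before measuring in low-binding tubes. One good tube doesn't validate the rest, so measure each apo and use it only if it matches your never-frozen histogram within replicate variation.

Next time, label small batches just before microscope time, keep them on ice in the dark, and repeat the apo control each session to judge when to relabel. Freeze only a backup, at micromolar concentration with 10 to 20% glycerol, in equal volumes of 10 to 20 µL. Avoid sodium phosphate, whose pH drops on freezing. Glycerol is no guarantee, as labeled EF-Tu can develop a similar peak even when flash-frozen in 25%. To confirm the cause for your protein, compare unfrozen and thawed portions of the new batch.

At the meeting, show the fresh histogram beside all four thawed ones and call it a probable freezing artifact. The position of the 0.4 peak looks reliable, but hold off on interpreting population fractions from these aliquots. The artifact could inflate a closed population, and cutting out bursts above 0.9 could also remove real closed molecules.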